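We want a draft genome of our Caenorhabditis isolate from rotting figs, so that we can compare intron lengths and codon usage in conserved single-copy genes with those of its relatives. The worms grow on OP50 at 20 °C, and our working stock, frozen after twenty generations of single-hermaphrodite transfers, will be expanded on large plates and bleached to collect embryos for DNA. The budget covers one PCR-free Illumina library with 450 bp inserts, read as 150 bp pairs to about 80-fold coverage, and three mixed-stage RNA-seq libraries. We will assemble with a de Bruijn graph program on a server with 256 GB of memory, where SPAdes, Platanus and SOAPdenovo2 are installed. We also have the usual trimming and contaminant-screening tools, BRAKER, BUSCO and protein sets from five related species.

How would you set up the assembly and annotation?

The usual threat to a short-read Caenorhabditis assembly is heterozygosity, which splits alleles into separate contigs and makes single-copy genes look duplicated. That is very unlikely here. A line propagated through single hermaphrodites is selfing, and twenty generations leave about a millionth of the starting heterozygosity at neutral sites, so Platanus offers little advantage. Bacterial DNA should also be minor, since bleaching removes most OP50 and your screening tools can catch the rest.

A subtler risk is that your draft will be more fragmented than the relatives' genomes. Inserts of 450 bp cannot bridge long repeats, so genes with long, repetitive introns are the likeliest to break, and your isolate could appear to have shorter introns. However, comparing corresponding introns in complete orthologues drops those genes from every species alike. That narrows the conclusion somewhat but should not create a difference. Different annotation methods worry me little for these genes, because conserved proteins and RNA-seq junctions constrain their coding exons well. Codon usage should be safe with 80-fold PCR-free coverage.

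I would go ahead as planned. Trim adapters, assemble with SPAdes in isolate mode using k-mers of 21, 33, 55 and 77, which should fit within your memory, and remove contaminant contigs. Run nematode BUSCO, expecting high completeness and little duplication. Soft-mask repeats, align the three RNA-seq libraries with a splice-aware aligner, and give BRAKER those alignments and the five protein sets. Then keep one isoform per gene and measure coding-region introns and codon usage in the single-copy orthologues complete in all six species, using the genomes and annotations behind the relatives' protein sets.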